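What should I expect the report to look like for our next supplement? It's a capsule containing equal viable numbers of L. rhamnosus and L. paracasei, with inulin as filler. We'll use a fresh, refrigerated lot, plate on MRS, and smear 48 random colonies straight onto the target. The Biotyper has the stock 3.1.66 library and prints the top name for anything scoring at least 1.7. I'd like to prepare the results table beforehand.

Poor viability is the common concern with supplements, but it is unlikely in a fresh lot kept cold.

Notice, though, that your printout gives a single winner from a contest among near twins, including some that aren't in your sample. In such contests an absent candidate can win narrowly, probably helped by imperfect measurements or gaps in the references. Nor must the mistakes fall evenly on the things being identified.

Which species suffers has to be learned from experience. Your L. paracasei and L. rhamnosus calls should be right, but expect a third name, L. zeae, and possibly an occasional L. casei. As a rough guide from thin evidence, a quarter of the L. rhamnosus may go astray, or about six of your colonies. The capsule would then seem short of one ingredient and contaminated with another.

Under your conditions, L. zeae at 1.7–2.0 most likely is L. rhamnosus, which can miss its own entries even though the library holds thirteen. So give the table columns for score and confirmed identity. Check those colonies first by L. rhamnosus PCR, choosing primers that exclude L. zeae and L. casei. Include both as negative controls, together with L. paracasei, and use L. rhamnosus as the positive. Fill in the confirmed identity only when a separate assay supports the result.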